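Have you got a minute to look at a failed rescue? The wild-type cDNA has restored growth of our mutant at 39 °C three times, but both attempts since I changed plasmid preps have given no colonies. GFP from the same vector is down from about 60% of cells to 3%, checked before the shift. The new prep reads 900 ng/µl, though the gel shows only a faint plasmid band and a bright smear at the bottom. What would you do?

I'd make a fresh prep, because this one is probably mostly RNA. RNA absorbs at 260 nm and runs as a bright smear at the bottom, so your 900 ng/µl greatly overstates the plasmid. Too little plasmid would explain both the 3% GFP and the missing colonies. The usual cause is missing or old RNase A in the resuspension buffer.

To confirm, measure it with a dsDNA dye assay such as Qubit, or treat an aliquot with RNase A at 100 µg/ml for 30 minutes at 37 °C and rerun the gel. If the smear survives, it's probably degraded DNA, so remake the plasmid in an endA-negative strain such as DH5α.

Start from a fresh colony and use an endotoxin-free kit with fresh RNase A, without overloading the column. Check the plasmid with a diagnostic digest. You could treat and repurify the current prep, but expect little back.

Then transfect alongside any remaining old prep and an empty vector control, and shift to 39 °C only once GFP is back near 60%. If a known good prep also transfects poorly, try fresh reagent and a new vial of cells. If GFP recovers but rescue doesn't, sequence the plasmid. Your three earlier rescues still stand.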